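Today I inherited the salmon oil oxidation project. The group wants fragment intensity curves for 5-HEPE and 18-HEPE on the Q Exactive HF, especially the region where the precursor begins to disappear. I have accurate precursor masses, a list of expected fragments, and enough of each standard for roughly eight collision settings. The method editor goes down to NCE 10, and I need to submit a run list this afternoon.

I am tempted to bunch settings near 10, but these ions often give nearly identical HF spectra up to about 18. I could spend both aliquots repeating myself. That boundary is not established for every compound, so I will first compare replicates at 10, 18 and 20. If only 20 differs, I will add 22, 24, 27, 32 and 40. If 10 and 18 differ, I need lower points, and if all three match, I must look higher. The flat stretch counts as one energy, and I will trust fitted curves only above it.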